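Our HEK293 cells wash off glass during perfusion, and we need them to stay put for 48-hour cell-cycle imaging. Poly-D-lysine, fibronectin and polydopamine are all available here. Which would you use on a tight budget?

I'd use poly-D-lysine, which is cheap and usually holds HEK293 cells for 48 hours.

1. Cover clean glass with 0.1 mg/ml for an hour at room temperature.
2. Rinse three times with sterile water, since free polymer is toxic, and air dry.
3. Seed 24 to 48 hours ahead, aiming for 30% confluence when imaging starts, because crowded cells peel off in sheets.
4. Ramp up to the lowest workable flow, using warm medium and a bubble trap.

Try one coverslip overnight under flow first. If rounded mitotic cells still wash away, add fibronectin at 10 µg/ml for an hour over the poly-D-lysine. Polydopamine is a fallback if the coating itself fails, but it can affect fluorescence, and a heavy coat may slow division, skewing your cell-cycle timings. That slowing doesn't occur in every lab, so check your doubling time on it against poly-D-lysine.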